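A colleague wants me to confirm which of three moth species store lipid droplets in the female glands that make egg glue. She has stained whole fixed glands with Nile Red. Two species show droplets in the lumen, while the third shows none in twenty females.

I must puncture fixed glands of the third species and restain them. Its gland wall could be keeping dye out in all twenty females, so its status is currently unknown. I will open a positive species alongside, check that the glue stays inside and image near the cut. If droplets stain, they count as present. I will call them absent only if the exposed glue stays negative with Nile Red and a chemically different dye, and differential interference contrast shows no similar droplets. Otherwise, my answer remains unknown.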